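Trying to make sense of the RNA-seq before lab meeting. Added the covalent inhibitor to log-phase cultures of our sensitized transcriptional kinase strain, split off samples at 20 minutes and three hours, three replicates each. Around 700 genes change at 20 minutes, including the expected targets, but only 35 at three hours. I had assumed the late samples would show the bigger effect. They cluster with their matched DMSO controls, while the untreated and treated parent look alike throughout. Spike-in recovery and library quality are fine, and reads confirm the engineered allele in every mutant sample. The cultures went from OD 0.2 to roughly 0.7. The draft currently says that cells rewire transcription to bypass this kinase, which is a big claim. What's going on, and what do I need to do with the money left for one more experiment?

Most likely the inhibitor wore off. In liquid yeast cultures, covalent inhibition can start fading within about one cell cycle, probably because medium and cells consume the drug while new kinase is made, and yours had nearly two doublings. Late samples resembling DMSO fit simple recovery, whereas bypass should usually leave its own signature. Induced efflux is the runner-up. For lab meeting, say that the response is transient and sustained inhibition is untested, and drop the rewiring claim.

Before paying for sequencing, run a cheap pilot with a phospho-substrate blot and qPCR of a few early targets. Compare a single dose with redosing every 20 to 30 minutes, sampling at 0, 15, 60, 90 and 180 minutes. Fading varies between kinases, compounds and labs, so confirm that your schedule keeps phosphorylation down just before each new dose. Also put filtered three-hour medium on fresh mutant cells for 20 minutes. If it does nothing, but works with fresh drug added, the inhibitor was lost. If it remains active while the original cells regain phosphorylation, suspect efflux and try a pump-deficient strain or a degron.

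Then sequence DMSO, single dose, sustained dosing and a fresh 20-minute pulse before harvest, all at three hours in triplicate with spike-ins and matched DMSO. Include the redosed parent for off-target effects, and save protein from every flask.

If fresh drug restores the early signature, the cells still depend on the kinase. Bypass only becomes credible if transcription recovers while the kinase demonstrably stays inhibited.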